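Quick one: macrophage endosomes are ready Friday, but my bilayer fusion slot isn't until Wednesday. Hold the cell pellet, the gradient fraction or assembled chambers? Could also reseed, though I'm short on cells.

Hold the gradient fraction at 4 °C and make the bilayers on Wednesday. Refrigerated endosomes can stay usable for up to two weeks with a modest loss of fusion, so you probably needn't reseed.

- Don't freeze the fraction. Thawed endosomes can form rough membranes that bind particles normally but no longer support fusion.
- Skip the pellet, because freezing ruptures organelles before you fractionate.
- I wouldn't count on assembled chambers lasting five days.

Macrophages are rich in proteases and their endosomes may keep less well, so work cold with inhibitors your assay tolerates. On Wednesday, check that the membrane is smooth and a positive control fuses. If you can, keep one small dish fed for a fresh comparison. Primary macrophages won't expand much, but usually hold for five days.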